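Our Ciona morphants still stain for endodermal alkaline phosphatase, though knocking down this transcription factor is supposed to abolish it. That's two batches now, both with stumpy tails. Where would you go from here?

I'd first suspect incomplete knockdown. Stumpy tails are a common nonspecific effect of injection or dechorionation, so they don't show that the morpholino worked.

- Check the target sequence in your own animals, since Ciona is highly polymorphic. Heat the stock at 65°C for ten minutes, then inject three doses with a tracer, alongside control morpholino and dechorionated uninjected siblings.
- Measure knockdown in that run, by RT-PCR for a splice blocker or a target-site reporter for a translation blocker. Splice blockers miss mature maternal mRNA, and neither removes maternal protein.
- Stain all groups together and stop early, because saturation hides partial loss.

If knockdown is poor, switch to a second, nonoverlapping morpholino. If it is strong and staining persists, consider maternal protein or redundancy, and check an earlier endoderm marker.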